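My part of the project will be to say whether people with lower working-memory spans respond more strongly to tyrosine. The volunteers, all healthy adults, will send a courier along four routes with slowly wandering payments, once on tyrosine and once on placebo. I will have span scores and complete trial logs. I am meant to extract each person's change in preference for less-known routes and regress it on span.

That change score is a model estimate, so I need to settle the model first. In healthy adults choosing among four drifting rewards, tyrosine's estimated effect on exploration goes from roughly nothing to a borderline drop when a last-choice bonus gives way to a better-fitting, decaying record of choices. Whether a slope on span also moves is something I'll have to see.

I'll keep a record H for each route, starting every session at zero. After each trial it moves a fraction α towards 1 for the chosen route and towards 0 for the rest. Choice probabilities will be proportional to exp[β(μ + φU + ρH)], with μ the Kalman-filter payment estimate and U the number of distinct routes tried since that one. The weights describe consistency (β), exploration (φ) and repetition (ρ).

I need two hierarchical fits with treatment shifts, one fixing α at 1 and one estimating it. If the φ shifts conflict, I'll simulate known shifts in φ, ρ and α, individually and together, and refit both versions.

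The decaying version supplies my scores if it untangles those shifts and wins on leave-one-out prediction of the real choices. If it doesn't, I'll run the regression on both sets and report both.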